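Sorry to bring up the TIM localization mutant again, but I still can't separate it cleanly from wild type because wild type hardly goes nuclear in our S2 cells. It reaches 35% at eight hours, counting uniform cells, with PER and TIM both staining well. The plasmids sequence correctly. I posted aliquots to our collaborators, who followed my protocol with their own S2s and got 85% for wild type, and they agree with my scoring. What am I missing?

The difference is most likely your S2 cells, which may be short of importin alpha 1, the factor that imports TIM with PER in tow. Your collaborators have effectively cleared the plasmids, written protocol and scoring, and S2 stocks vary a good deal between laboratories. Ask them for their cells and medium, and pause the mutant comparison.

Meanwhile, cotransfect wild-type PER and TIM with constitutively expressed, full-length importin alpha 1 or empty vector, scoring hourly to four hours, then at six and eight. Earlier or fuller entry means import is limiting. In that case add a fixed amount routinely, keeping matched wells without it because excess might hide a subtle defect.

Otherwise, transfect wild type into both lines side by side, each in both media after a week or so of adjustment, and score at four, six, eight and ten hours:

1. If their cells work in either medium and yours fail, your stock is the problem, perhaps through altered kinase activity. Switch to theirs. An early vial of yours is worth thawing while you wait, but it may share the defect. Test for mycoplasma too, and keep the lines apart, since infection could give the same pattern.

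2. If both lines work only in their medium, adopt their formulation and serum lot.

3. If both fail in your hands, look at what the protocol leaves unstated, especially cell density and induction. Use log-phase cells above 95% viability, and check that the incubator really holds 25°C. Measure the temperature the cells reach during heat shock, or make fresh copper solution, depending on your promoter.

Once wild type reaches roughly 80%, freeze plenty of early vials and return to them every two to three months. Then compare the mutant on coded slides in three independent transfections, scoring nuclear and uniform cells separately and keeping an intermediate time point because a slow mutant may catch up by eight hours.

If you need the answer sooner, send your collaborators the mutant and wild type as coded samples, since their assay already has the range you need.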